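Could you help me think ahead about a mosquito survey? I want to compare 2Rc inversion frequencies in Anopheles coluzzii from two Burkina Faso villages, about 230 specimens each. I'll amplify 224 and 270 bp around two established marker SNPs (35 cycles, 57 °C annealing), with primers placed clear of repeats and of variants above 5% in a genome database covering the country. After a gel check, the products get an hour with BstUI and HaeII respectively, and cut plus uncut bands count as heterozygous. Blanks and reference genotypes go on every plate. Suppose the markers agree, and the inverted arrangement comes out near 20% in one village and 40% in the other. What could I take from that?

If this survey misled you despite clean controls, the likeliest hidden step would be amplification from the wild mosquitoes. A primer-site variant could silence one allele and turn heterozygotes into apparent homozygotes, while your reference genotypes behaved perfectly. But you have avoided common variants using data from the same country, and most remaining mismatches would not abolish amplification. A null allele at 5% would shift a frequency by a few percentage points at most. Creating a 20-point gap would take a common, locally concentrated variant, and both amplicons would have to fail in the same way for the markers to agree. That is very unlikely.

Incomplete digestion could also escape notice in individual wells, making cut homozygotes look heterozygous. However, the references would reveal a failing enzyme batch, and sporadic failures would produce disagreements between BstUI and HaeII.

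The markers are also proxies for the inversion, so both could occasionally sit on the wrong arrangement. With established markers in this species and region, that should affect a small minority of chromosomes, far too few to explain the gap.

You could take the difference as real: the inverted 2Rc arrangement is about twice as frequent in the second village's sampled population. With about 460 chromosomes per village, rough 95% intervals are 16–24% and 36–44%, giving a difference of 20 points, plus or minus about 6. Two villages cannot tell you whether ecology, selection or population history caused it, but the frequency comparison stands.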